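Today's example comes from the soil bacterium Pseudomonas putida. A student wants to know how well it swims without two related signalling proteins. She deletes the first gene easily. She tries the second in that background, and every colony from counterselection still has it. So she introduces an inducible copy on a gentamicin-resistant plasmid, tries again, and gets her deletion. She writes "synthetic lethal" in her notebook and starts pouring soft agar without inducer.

Notice that she has never seen the double mutant die. She has only failed to recover it, and a lopsided crossover or a small growth handicap can do that. On her plates, a leaky promoter may make the cells swim like a single mutant, and the drug and plasmid could push the halo either way.

What should she do? Bank the strain and try to lose the plasmid. She grows several lines in rich broth, with no gentamicin and no inducer, diluting a thousandfold each day. She replica plates colonies from every passage, takes the earliest sensitive ones, and checks by PCR that both genes and the plasmid are gone.

Next she sequences the ancestor, the plasmid carrier and the cured clones. Why all three? Because a mutation picked up during construction sits in every clone, so their agreement can fool her. She tests any such gene by putting it back, checking expression and growth, and by disrupting it alone in the ancestor.

Now she measures swimming and growth beside plasmid-free wild type and singles, with no additives. Success isn't guaranteed, since the precedent is narrow. If only the mutant clings to the plasmid, or cured cells are very sick or rely on suppressors, she depletes and measures the leftover protein.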